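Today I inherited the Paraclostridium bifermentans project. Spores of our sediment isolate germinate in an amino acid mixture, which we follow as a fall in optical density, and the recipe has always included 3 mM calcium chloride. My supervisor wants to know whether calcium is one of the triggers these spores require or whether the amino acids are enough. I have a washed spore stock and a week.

A quick flat curve in excess EGTA could have me calling calcium an essential trigger when I had merely disabled a later step. C. difficile appears to need low-micromolar calcium, probably as a cofactor, far beneath its co-germinant range. I don't know whether my isolate does, so my design must allow for it.

Above all, I'll simply omit the CaCl2 and leave the reagents untreated, then compare that with the full recipe. Germination there means the supplement is unnecessary. I'll verify small drops by phase contrast.

On another plate I'll try 0–50 µM EGTA, with extra points at 2–10 µM. That range is borrowed and may need moving. The smallest dose that mostly stops germination sets up four treatments: untouched, EGTA, equimolar CaCl2, and the pair together. Some recovery with the pair, without stimulation by calcium alone, would suggest a separate trace need, although EGTA also binds other metals.

My wild-type spores will release their own calcium. Before dismissing a calcium signal altogether, I would need spores lacking calcium dipicolinate.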